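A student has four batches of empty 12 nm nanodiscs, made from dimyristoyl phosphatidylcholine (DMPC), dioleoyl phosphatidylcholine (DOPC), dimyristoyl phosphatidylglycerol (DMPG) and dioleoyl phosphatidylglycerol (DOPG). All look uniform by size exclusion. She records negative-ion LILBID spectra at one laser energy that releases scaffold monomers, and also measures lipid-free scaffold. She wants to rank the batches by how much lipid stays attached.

In such spectra, an anionic or hydrogen-bonding headgroup does not keep extra lipid on the scaffold, so ranking by charge gives the wrong order.

Question 1. What order should she expect?

DOPC, DOPG and DMPC should lie close together, at around twenty lipids, with DMPG at a little over half that. Short saturated chains lower retention for phosphatidylglycerol but hardly affect phosphatidylcholine. Smaller discs would lower both dimyristoyl counts by several lipids.

Question 2. How does she obtain her own counts?

She measures each monomer's full width at half maximum on a mass scale, subtracts the lipid-free width and divides by the mass of one lipid, about 678 Da for DMPC. She checks this against resolved adducts. The result reflects spread, whereas a true mean requires the centroid shift divided by the lipid mass.

Question 3. What should she avoid claiming?

She should not rank batches one or two lipids apart without support from replicates. Nor can she credit chain length alone for a low DMPG count, because saturation changes along with it.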